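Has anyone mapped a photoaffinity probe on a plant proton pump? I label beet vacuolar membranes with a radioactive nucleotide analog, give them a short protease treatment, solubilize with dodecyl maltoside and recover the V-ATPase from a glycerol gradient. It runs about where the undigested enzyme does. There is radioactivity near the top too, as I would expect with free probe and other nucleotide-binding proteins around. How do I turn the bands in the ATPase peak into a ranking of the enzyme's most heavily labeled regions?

A ranking from the peak alone could omit the most heavily labeled region and exaggerate the share of everything else. Some of that upper radioactivity may belong to your enzyme. Proteolyzed complexes can drop whole domains in detergent, and losing around a tenth of the mass may shift the peak by only one fraction in twenty. This has little direct documentation, so test whether your pump does it.

Start with three parallel gradients: labeled but undigested membranes, your usual digest, and a digest labeled in the presence of excess unlabeled nucleotide. Examine every fraction, plus the pellet, on gels for both protein stain and radioactivity.

Next comes the most important job. Identify each band that the competitor suppresses, at any depth, by N-terminal sequencing or mass spectrometry. Other nucleotide-binding proteins will show competition too, and a detached ATPase fragment can travel right alongside them.

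Then quantify the confirmed fragments where you find them. Subtracting the label-to-stain ratio with competitor from the ratio without it gives labeling per unit protein. To rank by share of label, instead add up each fragment's competable signal over the gradient, correcting for how much of each fraction you loaded, and divide by the ATPase total. If detached regions carry a fraction f, true share = peak-only share × (1 − f). While f is unknown, your claims apply only to the peak.

Check that total against the label in the uncut enzyme. In addition, label and digest purified ATPase and put it straight on a gel. Any labeled band that your peak lacks points toward shedding, bearing in mind that purified enzyme may label or cleave differently.

Finally, align labeled and unlabeled fragments on their subunits, keeping precursors with their products. Use unlabeled overlaps to narrow the regions, and treat gel-derived endpoints as rough. Crosslinking efficiency affects the ranking, so don't read it as affinity or a count of sites. Several regions could surround one pocket.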